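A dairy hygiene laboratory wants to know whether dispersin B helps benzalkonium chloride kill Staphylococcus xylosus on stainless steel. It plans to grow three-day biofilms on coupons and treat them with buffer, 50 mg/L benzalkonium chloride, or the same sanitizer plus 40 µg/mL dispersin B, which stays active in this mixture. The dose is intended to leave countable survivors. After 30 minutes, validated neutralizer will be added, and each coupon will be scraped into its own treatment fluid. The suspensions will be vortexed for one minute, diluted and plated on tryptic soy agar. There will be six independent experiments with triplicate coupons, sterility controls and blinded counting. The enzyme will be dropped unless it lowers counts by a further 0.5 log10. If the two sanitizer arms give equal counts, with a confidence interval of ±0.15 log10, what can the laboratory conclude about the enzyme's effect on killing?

A colony can grow from one living cell or from a clump containing a hundred. Plate counts therefore compare survival fairly only when the suspensions being compared are broken up to a similar degree. Staphylococci naturally form clusters, biofilm matrix binds those clusters together, and scraping followed by a minute of vortexing is unlikely to separate them completely.

Now consider what the enzyme does. Dispersin B cuts poly-N-acetylglucosamine, a polysaccharide that holds many staphylococcal biofilms together. This could expose more cells to benzalkonium chloride, lowering the count. It could also divide the survivors among more particles, raising the count. Suppose, for illustration, that sanitizer alone leaves 100,000 living cells in clumps averaging ten survivors, while the combination leaves 20,000 in pairs. Both yield 10,000 colonies, although the enzyme has reduced survival fivefold. That is 0.7 log10, comfortably above the laboratory's threshold.

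Other explanations for a misleading tie are well covered. Scraping each coupon into its own treatment fluid retains detached cells, so removal cannot be mistaken for death. The validated neutralizer stops further killing, and the enzyme is known to stay active in the mixture. Six experiments and a narrow interval make it unlikely that chance concealed a 0.5 log10 difference in colonies. However, neither replication nor blinding corrects a difference in cells per colony that recurs in every experiment.

The enzyme might truly do nothing, particularly if this S. xylosus strain relies mainly on proteins to hold its biofilm together. A tie caused by opposing effects requires them to be similar in size, but both would follow from the same matrix digestion, so partial or complete masking is a credible risk.

The laboratory can confidently conclude that the enzyme does not lower colony counts by the required amount with this recovery method, but its effect on killing remains unresolved. Before dropping it, they should repeat the comparison with every arm given the same dispersal step after neutralization, using dispersin B and mild sonication shown to preserve viability. Microscopy should confirm that clump sizes then match. If the counts are still equal, dropping the enzyme is justified.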